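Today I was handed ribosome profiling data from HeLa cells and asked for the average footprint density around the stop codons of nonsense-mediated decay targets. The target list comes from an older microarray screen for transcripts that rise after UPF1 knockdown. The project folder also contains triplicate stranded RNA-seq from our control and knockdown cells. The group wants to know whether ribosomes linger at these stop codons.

Lists like this arise when transcripts cross a threshold on one platform in one batch of cells. Noise and cross-hybridisation let some ordinary messages through, and they keep the label afterwards. If those happen to carry tall stop codon peaks, my average will show a pause that responsive transcripts lack.

So I will first ask whether each entry still rises without UPF1. I will scale RNA coverage per ten million mapped reads, average the replicates, and calculate (knockdown + 1)/(control + 1) along the exons. A sustained rise of about twofold confirms an entry. A well-covered transcript that stays level is doubtful, and a barely covered one tells me nothing yet.

Then I will draw three footprint curves, for the whole list, the confirmed entries and the remainder, and repeat this at neighbouring thresholds. I will report lingering as a feature of the class only if the confirmed curve shows it. A peak concentrated in the remainder does not count, although those RNAs could still decay by another route.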